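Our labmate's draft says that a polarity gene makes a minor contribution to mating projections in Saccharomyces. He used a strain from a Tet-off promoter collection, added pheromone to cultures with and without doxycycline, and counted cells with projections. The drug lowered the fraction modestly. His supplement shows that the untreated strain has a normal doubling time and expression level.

The word "minor" needs a wild-type reference. Cells lacking the gene's own promoter can divide and transcribe normally yet already form projections poorly, leaving little for doxycycline to remove. He should repeat the count alongside the parent and a native-promoter add-back, treating each both ways. He should then report untreated/parent, treated/untreated and their product, the total effect, adjusting for any drug effect on the parent. A starting deficit that the add-back rescues counts toward the gene's role. For now, he knows only how doxycycline changes this strain.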